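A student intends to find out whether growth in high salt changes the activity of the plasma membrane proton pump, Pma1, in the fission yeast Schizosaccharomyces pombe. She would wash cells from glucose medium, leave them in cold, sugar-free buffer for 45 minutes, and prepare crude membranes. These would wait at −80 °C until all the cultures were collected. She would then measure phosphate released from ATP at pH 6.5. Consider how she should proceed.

Her first step is to compare this routine with fresh, unstarved membranes.

**1. How should she make that comparison?**
She should split one culture between immediate harvest and the buffer treatment, then assay each preparation fresh and after her intended storage. Replicate wells receive no inhibitor, 400 µM vanadate, 40 µM oligomycin, or both. The oligomycin rate minus the rate with both estimates Pma1, although oligomycin-resistant transporters can inflate it.

**2. Why not simply treat every sample alike?**
In crude membranes from AD1-8u- baker's yeast, an hour's starvation in ice-cold water followed by −20 °C storage leaves no detectable Pma1 activity at pH 7.5. That result is not established for her species, buffer, freezer or pH. If it carries over, she would compare two backgrounds and could wrongly conclude that salt does nothing.

**3. What should she do with the outcome?**
If activity holds, she keeps her routine. If it falls but stays well above replicate scatter, she can match handling across samples. Otherwise, she drops the responsible step before starting the salt cultures.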